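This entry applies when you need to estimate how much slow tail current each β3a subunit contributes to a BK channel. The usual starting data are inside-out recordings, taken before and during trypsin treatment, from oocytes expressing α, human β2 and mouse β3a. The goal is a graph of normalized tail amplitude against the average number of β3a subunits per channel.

These recordings arise from two subunits competing for four positions, and β2 is favored roughly fourfold or more. An axis based on injected proportions therefore overstates β3a content and understates its effect per subunit.

1. Inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, with β2:α near 1:1, because equal doses leave almost no slow tail.
2. Use cRNAs made in parallel and a single oocyte batch, so that one correction applies.
3. Fit endpoint-normalized control digestions to [1 − exp(−t/τ)]^n. This supplies τ2 and τ3, and n near four supports full occupancy.
4. Define p = sQ2/(sQ2 + Q3), which converts injected quantities to effective β2 content.
5. Using a = exp(−t/τ2) and b = exp(−t/τ3), fit all ratios with only one shared s free. Try both [1 − pa − (1 − p)b]^4 and p(1 − a)^4 + (1 − p)(1 − b)^4, because mixed and segregated channels, respectively, can both give intermediate tails.
6. If residuals favor mixing throughout, plot undigested tails against 4(1 − p). Label this as an estimate, since independent assembly is unproven.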